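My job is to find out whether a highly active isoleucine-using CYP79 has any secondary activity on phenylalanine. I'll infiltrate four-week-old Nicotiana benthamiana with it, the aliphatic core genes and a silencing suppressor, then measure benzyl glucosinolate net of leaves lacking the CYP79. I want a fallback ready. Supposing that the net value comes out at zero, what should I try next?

My instinct would be more plants or a stronger promoter. But that zero would be calculated from two different metabolic states, on the assumption that the background is the same in both. When an intervention crowds out an existing source, it can supply the whole of a signal without moving the total.

The existing source here is the leaf, good for about 1 nmol/g of benzyl glucosinolate once it has the core genes. CYP79D2, which uses valine and isoleucine, can push that below detection, conceivably by competing for downstream enzymes. Support is thin, but my enzyme could well do likewise. I'd then be subtracting its own product and calling it inactive on phenylalanine. Replication would reproduce the mistake.

My first fallback, then, is to go back to the unsubtracted numbers. A peak as large as the control's leaves the question open. Next I'll run the candidate beside both no-CYP79 and CYP79D2 leaves, keeping downstream genes and each strain's dose the same, and report all three with detection limits. In fact, that's cheap enough to do from the outset.

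If CYP79D2 is comparably active and loses the peak while my candidate keeps it, weak real activity becomes likely. I'll check by giving microsomes only phenylalanine and looking for the oxime. And since a negative describes only the pathway I supplied, I'll repeat with the aromatic core genes before excluding phenylalanine.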